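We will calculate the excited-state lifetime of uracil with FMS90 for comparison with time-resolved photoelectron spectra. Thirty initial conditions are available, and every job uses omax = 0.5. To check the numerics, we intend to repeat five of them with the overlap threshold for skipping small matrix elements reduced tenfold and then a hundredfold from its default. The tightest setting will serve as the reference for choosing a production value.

The scan will proceed as an ordinary convergence test. An extreme overlap setting makes a poor reference when the parameter is omax, which both demands resemblance to the parent and limits resemblance to existing functions. Moving it far either way can suppress spawning and delay decay. Here omax stays within the advised 0.4 to 0.6, and only the screening threshold changes. Lowering that threshold simply neglects fewer matrix elements. We will overlay the matched population curves and keep the default if it reproduces the tightest run, as we expect.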